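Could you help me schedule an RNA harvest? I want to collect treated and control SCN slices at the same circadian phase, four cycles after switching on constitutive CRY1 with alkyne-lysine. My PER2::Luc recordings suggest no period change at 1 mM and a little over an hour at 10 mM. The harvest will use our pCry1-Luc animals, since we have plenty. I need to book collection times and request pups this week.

Most people would multiply the old period changes by four, collecting the 1 mM group with the controls and the 10 mM group about five hours later. Both collections could then be three to four hours early, and ordinary phase differences would look like gene regulation by CRY1.

Your timings come from mice in which PER2, a partner of CRY1, is a fusion protein. SCN from pCry1-Luc mice, with native PER2, appears to respond more strongly. The evidence is narrow, and other differences between the lines might contribute, so keep the booking flexible.

1. Revise the periods first. Add 0.7–1 h per cycle at each dose. Expect nearly an hour of lengthening at 1 mM and around two hours at 10 mM.

2. Convert these to delays. After four cycles, provisionally collect the low-dose group three to four hours after controls and the high-dose group about eight hours after them.

3. Rehearse with both lines and a single virus batch. Use the resulting periods and SDs to replace these guesses. Comparing untreated periods will not tell you whether sensitivity matches.

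4. Request enough pups to establish the low-dose shift. Two comparisons with vehicle at 80% power need about 19 × (SD/effect)² + 1 slices per group. A cautious effect of 0.6 h with an assumed SD of 0.6 h gives 20. Work out RNA replication separately.

5. Protect against fading rhythms. Damping may leave some 10 mM slices without a usable period, so prepare 25 for that group, add a 5 mM group as a fallback, and record every exclusion.

6. Verify the slowing in the rehearsal slices. It should last several cycles, reverse after washout and show in a simultaneous calcium recording. A constant reporter lag would displace every peak equally, without accumulating.

On harvest day, let the live traces settle the final times.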